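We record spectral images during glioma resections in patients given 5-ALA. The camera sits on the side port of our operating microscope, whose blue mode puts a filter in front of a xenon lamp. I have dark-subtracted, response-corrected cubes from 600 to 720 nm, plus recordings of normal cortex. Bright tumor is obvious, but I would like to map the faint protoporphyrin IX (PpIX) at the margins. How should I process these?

Give the background freedom to rise. Autofluorescence declines across your window, but xenon light also passes the blue filter and reflects off the brain. That component grows toward the red, survives both your corrections, and can dominate. Requiring a declining baseline would inflate the errors and probably shrink faint PpIX.

Fit every pixel with a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. Keep a and cₖ nonnegative, and leave b₀ and b₁ unrestricted.

Inspect residuals from normal cortex, glints and a PpIX-free phantom. Add curvature or a measured leakage spectrum only if a pattern persists.

Next, compute the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A, and obtain the 99.99% confidence half-width h for a. Display PpIX with opacity max(0, 1 − h/a), or zero when a is zero. A single concentration cutoff would mislead because blood greatly changes the detection limit.

Evidence for this approach is limited, so check it against dilutions with matched blanks and a contact probe.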